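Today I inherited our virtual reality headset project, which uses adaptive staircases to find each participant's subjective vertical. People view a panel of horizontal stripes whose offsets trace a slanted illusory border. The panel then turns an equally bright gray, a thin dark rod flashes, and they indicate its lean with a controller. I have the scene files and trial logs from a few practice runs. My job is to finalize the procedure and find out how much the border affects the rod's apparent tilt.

The moment when the panel turns gray bothers me. Tilt aftereffects depend partly on the resemblance between adaptor and test backgrounds, and equal brightness does not supply that. My staircases could converge neatly on zero even though transfer exists. Scaling by a rod-to-rod effect on gray would preserve the problem, because only that reference keeps its background.

1. Above all, I will keep stripes behind the rod. They will inherit the inducers' orientation, thickness, spacing and luminance, on a panel of the same size and field luminance. I will remove the offsets and place the stripes midway between their adapting positions.
2. I will make a second panel where no stripe touches the rod. For a rod 0.1° wide, I need a corridor of about 0.5°, with ends jittered by up to 0.3° so that they form no new border. I must check that the headset resolves these sizes.
3. I will add two dissimilar panels of equal mean luminance, one gray and one with short vertical segments. The segments will have the same total length as the corridor panel's lines, and jittered positions so that gaps cannot betray tilt.
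4. I will run unadapted and adapted staircases on all four panels, counterbalancing adaptation blocks. From the individual trials I will fit P(clockwise) = 1/(1 + exp(−a(x − b))), with x as rod angle. Each aftereffect is adapted b minus that panel's baseline b, which cancels additive bias from the stripes.
5. I will contrast similar and dissimilar panels within participants, including rod-to-rod adaptation as a reference that I expect to be much larger.
6. I will see whether stripes lower a, which would mean that the rod is harder to judge. Staircases cluster near the midpoint, so I need some wider angles too.

The evidence is limited to few observers and black test bars, and the mechanism is unsettled. I will start with a black rod and measure the gain in our own headset.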